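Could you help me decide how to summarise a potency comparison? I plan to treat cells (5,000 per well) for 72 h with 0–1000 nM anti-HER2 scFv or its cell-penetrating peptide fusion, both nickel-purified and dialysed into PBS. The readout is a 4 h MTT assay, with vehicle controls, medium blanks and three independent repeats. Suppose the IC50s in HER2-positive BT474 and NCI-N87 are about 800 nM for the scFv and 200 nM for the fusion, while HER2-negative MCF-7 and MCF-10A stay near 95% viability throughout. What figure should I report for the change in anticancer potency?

The protein passes from the nickel column through dialysis into the medium. Imidazole is largely left behind, but some protein may precipitate or stick to surfaces, possibly more for the fusion. Provided molar doses come from soluble protein measured after dialysis, with similar purity, a fourfold dosing error is unlikely. Any later loss of the stickier fusion would understate its advantage.

At the cell, the peptide could damage membranes independently of HER2. To explain the shift, that toxicity would have to remove a substantial share of the signal at 200 nM. Yet both HER2-negative lines remain near 95% at five times that concentration, so general peptide toxicity, or a broadly toxic contaminant, is a poor explanation.

Finally, the cells reduce MTT to formazan, which is dissolved and read. Proportional losses during medium removal largely cancel against the vehicle wells. The signal reflects both cell number and metabolism, so it cannot separate killing from growth arrest, but it measures the same endpoint for both proteins.

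The figure to report is an approximately fourfold increase in in vitro potency (800/200), equivalent to a 75% lower IC50. Suitable wording is: "Fusion lowered the 72 h MTT IC50 from about 800 to 200 nM in BT474 and NCI-N87, with little effect on HER2-negative cells up to 1000 nM." Each line's ratio should carry its confidence interval, since 800 nM lies near the top dose and will be the less precise estimate.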